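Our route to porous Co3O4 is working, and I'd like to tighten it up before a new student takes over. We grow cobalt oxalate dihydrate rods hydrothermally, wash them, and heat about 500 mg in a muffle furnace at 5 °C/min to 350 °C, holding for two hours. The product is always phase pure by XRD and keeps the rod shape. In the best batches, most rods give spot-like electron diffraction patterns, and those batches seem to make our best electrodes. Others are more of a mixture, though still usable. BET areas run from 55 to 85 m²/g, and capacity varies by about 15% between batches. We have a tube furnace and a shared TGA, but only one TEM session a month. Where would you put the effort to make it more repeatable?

I'd put the effort into the calcination. Oxalate decomposition in air is strongly exothermic, so 500 mg can run well above the set temperature while the bottom of the bed is starved of oxygen. Your spot patterns suggest the oxide crystallites inherit a common orientation from each rod, and uneven heating could explain why both alignment and area vary.

1. Run TGA in air on about 5 mg at 1 to 2 °C/min. Expect about 20% loss from dehydration at roughly 130 to 200 °C, reaching 56% after decomposition at 250 to 300 °C.
2. Move to the tube furnace, with a bed 1 to 2 mm deep, about 100 mL/min of air and a marked boat position. Put a fine thermocouple in the powder once to check for overshoot.
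3. Ramp at 1 °C/min through both steps, hold for an hour at the decomposition onset, then finish at 350 °C as usual. If it still overshoots, halve the load or use 5% oxygen until the final hold.
4. Split each of three precursor batches between the old and new methods. If the spread shrinks, you have your fix. If results follow the precursor, standardise pH, addition rate, autoclave fill, washing and drying.
5. Measure BET area, XRD linewidth and capacity on each, using at least three cells at matched loading, since electrode preparation could account for much of that 15%.

Spend the TEM session on coded samples from that comparison, scoring about 20 isolated rods each as spots, arcs or rings with the same aperture. Check whether capacity follows alignment or simply area before making alignment the target. If area matters more, try finishing at 300 °C.

Should the tube furnace prove awkward, a wide, uncovered dish and the slower ramp in the muffle may be enough. Give the student a one-page procedure with acceptable BET and linewidth ranges, a photograph of the loaded boat, and reference samples of good precursor and oxide.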